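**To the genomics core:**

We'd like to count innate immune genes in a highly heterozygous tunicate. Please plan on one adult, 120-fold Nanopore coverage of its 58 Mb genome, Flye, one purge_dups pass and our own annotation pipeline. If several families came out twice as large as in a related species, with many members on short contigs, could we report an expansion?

**Reply:**

Not yet, because you'd be counting entries in a sequence built from two versions of everything. Divergent versions split an assembly graph, so one place gets written twice and its contigs break. A later clean-up can miss copies and mends no breaks.

Here alleles could pass for paralogues, inflating your families.

If duplicated BUSCOs remain high, we'd align the reads to the full draft, haplotigs included, with LAST and last-split. We'd drop those assigned to haplotigs, retain the rest, and start Flye again. We'd repeat with fresh depth cutoffs until purge_dups finds none, then select the round with the best balance of N50 and BUSCO duplication, final or not, provided completeness holds. Count your genes there, and map the unfiltered reads back. Real extra copies should each have about full depth.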